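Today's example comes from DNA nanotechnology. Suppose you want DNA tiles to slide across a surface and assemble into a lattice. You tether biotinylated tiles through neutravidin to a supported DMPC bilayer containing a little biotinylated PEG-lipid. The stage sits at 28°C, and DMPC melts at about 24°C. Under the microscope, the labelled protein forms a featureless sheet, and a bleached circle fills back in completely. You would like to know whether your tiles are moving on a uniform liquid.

Think about what refills that circle. Molecules need a route in, and a lake dotted with islands offers one just as open water does. Make the islands smaller than light can resolve, and your picture stays featureless too.

Why expect islands above the melting point? Because that number belongs to bare lipid. Attaching neutravidin can apparently produce gel nanodomains several degrees above where melting should end. The evidence comes from DMPC/DPPC with one linker, the gel assignment is indirect, and the mechanism is unknown, so you must test your own surface.

First, make your bilayer, a few neighbours with increasing amounts of a low-melting lipid, and a fully fluid reference such as DOPC. Keep support, anchor content and temperature alike, and check by fluorescence that protein coverage is similar.

Second comes the experiment that matters most. Scan the bare membrane by atomic force microscopy at 28°C, over about 3 µm. Introduce your working amount of neutravidin into the liquid cell, allow an hour, and scan again before adding tiles. Stop at the first image and you have left out the very thing that may create the islands.

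Third, briefly bleach a uniform disc of labelled protein on each membrane. The mobile fraction R is (final − postbleach)/(prebleach − postbleach). The diffusion coefficient D is 0.224w²/t, for radius w and recovery half-time t.

Fourth, graph both against composition and find the fluid plateau, remembering that different fluid lipids also differ somewhat in viscosity. Plateau values with R near one are consistent with one liquid. A repeatable dip in D alone suggests islands. When R also falls, your lake is breaking into ponds.

Fifth, ask whether the islands are merely clumped protein. Image the coated reference, and see whether heating reversibly erases them.

With fluorescence alone, you may claim connected fluid that possibly contains nanodomains. If your lattice needs a uniform liquid, build it well within the plateau.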